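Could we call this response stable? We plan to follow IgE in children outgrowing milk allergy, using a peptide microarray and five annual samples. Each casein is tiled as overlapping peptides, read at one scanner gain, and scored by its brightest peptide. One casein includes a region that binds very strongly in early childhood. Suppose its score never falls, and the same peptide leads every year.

Best answer: You would be judging a whole set by its highest member. If that member is pinned at a limit, the others can rise or fall without touching the result.

Here the strongly bound peptide might persist at a plateau, or stay above the scanner's range, while binding elsewhere fades. You would then call a narrowing response unchanged. That is only a possibility for casein, but a constant leader is fully compatible with it.

Before claiming stability, see whether the peptides change in step. Correlate their normalised log signals pairwise across years within each child, and average the correlations. Plot the individual trajectories and check raw intensities for clipping. If one stays bright and flat while others decline, use the mean log signal of all that casein's peptides, including the brightest, with the same set each year. If the mean barely moves, also report that region separately from the rest.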